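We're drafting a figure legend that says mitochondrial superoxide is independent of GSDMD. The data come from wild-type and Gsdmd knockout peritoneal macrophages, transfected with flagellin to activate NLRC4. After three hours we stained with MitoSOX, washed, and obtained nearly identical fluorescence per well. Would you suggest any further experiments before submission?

Claiming independence now could mistake cell loss for an equal response. Flagellin ruptures wild-type macrophages sooner than knockouts, and half as many cells glowing twice as brightly give the same total.

Rerun the experiment with parallel arms containing either no glycine or 5 mM glycine, each with unstimulated controls. Because glycine restrains rupture and spares GSDMD pores, the activity you are testing remains. It must be present from one hour before flagellin until the plate is read, including washes.

The deciding control is lactate dehydrogenase release, sampled before staining and calculated as 100 × (sample − unstimulated)/(fully lysed − unstimulated). Glycine should make the genotypes about equal. If it does not, reduce the dose or duration. SYTOX cannot substitute, because it enters through pores. Support for this approach is narrow, so check retained cell numbers as well.

Express blank-corrected MitoSOX relative to each arm's own control and test the genotype-by-glycine interaction with two-way ANOVA across separate experiments. An emerging wild-type advantage supports GSDMD involvement. Continued equality with matched lysis argues against a large role at three hours.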